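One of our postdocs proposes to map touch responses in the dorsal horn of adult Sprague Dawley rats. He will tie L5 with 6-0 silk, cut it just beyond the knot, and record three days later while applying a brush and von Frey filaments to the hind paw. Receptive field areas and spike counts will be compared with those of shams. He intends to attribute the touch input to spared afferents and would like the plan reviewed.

The attribution is sound. It would be a problem at longer survival times, because cut L5 axons in these rats grow past the ligature and rejoin the sciatic nerve. That route conducts by two weeks and extends to the paw at about three to four. Experiments at those stages need either proof of disconnection or a fresh cut through the stump and all regrowth.

These recordings take place on day three. The paw lies roughly 100 mm from the lesion, and axons regenerating at a few millimeters a day cannot cover that distance in the time available. Any signal that travels from the touched skin to the cord must use afferents that were never cut.

He can follow the ordinary procedure.

1. Identify L5, ligate it tightly and transect it completely, taking care not to stretch or damage L4. Give the shams the same exposure without the tie or cut.

2. On day three, prepare both groups under the same anesthesia and maintain body temperature, so that recording conditions are comparable.

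3. Isolate dorsal horn units using the same search method, segments and depth range in every rat.

4. Record background firing, map each receptive field, and apply the brush and filaments with fixed durations and intervals.

5. Subtract background activity from firing during each stimulus. Compare evoked counts and field areas between groups, accounting for units that come from the same animal.

6. Report the touch input as carried by spared afferents, and give the postoperative day.

That wording identifies the fibers carrying the signal. It remains correct even though the injured nerve can influence sensitivity before its axons reach the skin.

A search for a regenerated strand, paw tracing or a second transection would add nothing to this attribution. The plan is approved as proposed.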